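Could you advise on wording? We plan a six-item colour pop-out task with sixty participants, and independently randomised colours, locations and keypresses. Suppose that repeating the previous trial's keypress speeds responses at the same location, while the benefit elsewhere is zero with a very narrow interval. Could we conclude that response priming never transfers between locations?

Your interval would describe one delay, whereas "never" covers them all. Extra precision sharpens the estimate you made without telling you about those you didn't.

Your delay is a single trial, and there is some evidence, so far unexplained, that responses from two or more trials back prime other locations even when the latest doesn't. You could thus deny transfer that is sitting in your own data.

Write "no meaningful transfer from the preceding trial" until you have tested further back. Code about eight lags before exclusions, fit them jointly, and estimate the different-location benefit over a prespecified older window as well. Compare a distance-graded model with both full transfer and none, using AIC. The stronger wording requires the older estimate, too, to exclude a meaningful benefit.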